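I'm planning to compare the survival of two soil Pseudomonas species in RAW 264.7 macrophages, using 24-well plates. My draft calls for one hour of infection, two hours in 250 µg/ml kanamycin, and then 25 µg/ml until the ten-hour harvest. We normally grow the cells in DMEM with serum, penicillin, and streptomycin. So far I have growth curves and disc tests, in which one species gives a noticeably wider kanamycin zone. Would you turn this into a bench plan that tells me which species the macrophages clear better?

The most important change is to drop the 25 µg/ml stage. Macrophages take up kanamycin by pinocytosis, and seven hours of exposure can reduce intracellular counts even at a dose that hardly kills in medium. Your species with the wider zone would probably suffer more, making it look easier to clear even if the macrophages treat both alike.

1. Measure killing over time for each species in your culture medium. Pick the lowest kanamycin dose that kills both completely in one to two hours. The more resistant one may need 500 µg/ml.
2. Wash and seed the macrophages in medium without penicillin or streptomycin, and omit both throughout.
3. Infect for one hour at roughly one bacterium per cell. Plate each inoculum to count colony-forming units (CFU).
4. Wash three times and apply the chosen dose for two hours.
5. Wash each well three times with 1 ml of warm drug-free medium. Lyse and plate the baseline wells.
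6. Add 500 µl of warm, complete, antibiotic-free medium to the remaining wells.
7. Plate supernatant immediately, at intermediate times such as six and eight hours, and just before harvest.
8. At ten hours, check that the monolayer is intact, then wash, lyse, and plate.
9. Report percentage uptake as 100 × baseline CFU / inoculum CFU, and survival as final CFU / baseline CFU.

Pilot this first, checking that supernatant CFU per well stay far below lysate CFU. An outside survivor that doubles every 30 minutes could multiply about 16,000-fold in seven hours. If regrowth is substantial, strengthen the kill and washes, refresh the medium at intervals, or harvest sooner.

Should continued kanamycin prove unavoidable, use the lowest effective amount and keep drug-free wells beside it. No dose is known to be safe, and these paired wells will show how much it affects your species. Do not trust a difference that appears only with kanamycin and follows the disc results.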